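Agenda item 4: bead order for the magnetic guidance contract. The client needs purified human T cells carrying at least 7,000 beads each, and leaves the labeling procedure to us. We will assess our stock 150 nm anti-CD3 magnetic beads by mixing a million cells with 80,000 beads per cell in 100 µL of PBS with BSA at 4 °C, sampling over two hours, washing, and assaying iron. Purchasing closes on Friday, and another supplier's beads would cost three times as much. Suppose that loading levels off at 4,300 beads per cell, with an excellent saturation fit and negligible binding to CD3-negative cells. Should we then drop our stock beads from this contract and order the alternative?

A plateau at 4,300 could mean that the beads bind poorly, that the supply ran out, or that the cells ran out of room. The client leaves the procedure to us, so we are not confined to what one incubation delivers. Would these cells take more from a new aliquot? With only about 5% of the beads bound, that seems unnecessary, but the count says nothing about the quality of those left. If a few bind well and most bind poorly, the useful supply could run out while the cells still have room. Poor binding by the whole stock, or a full surface, would instead leave a second aliquot adding little.

Nothing in the saturation fit predicts the result. Measurements, so far few, suggest that replacement tends to lift loading well beyond the first plateau, to something like 10,000 per cell in about three rounds. Why it does so is not settled.

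Keep the stock beads, since switching risks paying triple for capacity we already have. Incubate cold for 30 minutes, pellet, remove the used suspension and add fresh beads, repeating until the gain stops. Reaching 7,000 is likely. Follow each round by iron assay before Friday, with the CD3-negative control taken through the same rounds.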